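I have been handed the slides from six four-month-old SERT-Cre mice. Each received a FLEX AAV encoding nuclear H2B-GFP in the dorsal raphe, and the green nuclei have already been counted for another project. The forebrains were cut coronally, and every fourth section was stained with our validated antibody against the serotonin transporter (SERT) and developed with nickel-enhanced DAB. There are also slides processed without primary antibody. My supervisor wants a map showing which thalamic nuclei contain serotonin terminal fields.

Before I draw anything, I should ask what made these fibers visible. If it were viral GFP, I could not assume they were all serotonergic. Cre-dependent vectors, FLEX included, can express without Cre, and most dorsal raphe neurons are not serotonergic. A few stray projection neurons could supply a false target even when the injection site looks specific. I would then need to confirm SERT or serotonin within the GFP axons of every field.

Here, though, the fibers were stained for SERT itself. The virus contributes nothing to the DAB signal, so leak cannot add an axon to my map. The mice are also long past the first two weeks or so of life, when neurons outside the raphe express SERT. I can read these slides in the ordinary way, with no colabeling.

1. I will check that the slides without primary antibody show no fibers, and that fine axons are clear in the stained series. Weak staining would make me miss sparse fields.
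2. I will match each section to the atlas and outline the thalamic nuclei from anatomical landmarks, so that fiber density does not decide my borders.
3. I will examine each nucleus at high magnification, focusing through the section. Tortuous, varicose axons indicate a terminal field, while smooth, straight ones indicate passage, and I will draw them with different symbols.
4. I will grade each field as sparse, moderate or dense, using the same illumination and reference images throughout.
5. I will score each mouse separately before combining the maps, noting damaged sections and any disagreement between animals.

The legend will call this serotonin innervation of the thalamus. It will not name the dorsal raphe as the source, because the antibody labels serotonin axons from every raphe nucleus. I can start on the first brain today.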